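# Measuring PSII oxygen evolution in conifer thylakoids

Freeze-thawed conifer thylakoids can consume oxygen in the light even with artificial photosystem II (PSII) acceptors present. In air-saturated buffer, summer traces can turn downward and early-spring traces can go negative, making working PSII look dead.

A Clark electrode reports production minus consumption, and a dark baseline cannot correct for light-driven uptake. The uptake continues when water oxidation is blocked and is stronger in early spring. Flavodiiron proteins at photosystem I may be responsible, although Mehler chemistry is also possible. Oxygen-dependent PSII damage may add to the summer shortfall. Removing oxygen helps in each case.

## Procedure

Purging takes minutes. In pine, it replaces the summer downturn with a late plateau and restores slow net evolution in early-spring samples. Treat all samples identically.

1. Fill the chamber with 500 µL of thylakoid storage buffer containing 250 µM phenyl-p-benzoquinone (PPBQ) and 500 µM ferricyanide, at 10–12 °C.
2. Bubble nitrogen until the oxygen signal reaches zero.
3. Add thylakoids containing 50 µg of chlorophyll. This reintroduces oxygen, and a workable remedy is to keep bubbling for 8–10 seconds, until the signal returns to zero.
4. Stop the gas, seal the chamber and illuminate for 60 seconds at 800 µmol photons m⁻² s⁻¹.
5. Report the yield as a net value, because evolved oxygen could feed uptake again. If you need a rate, check whether the trace bends, and first try a drift-corrected slope from an early linear stretch.

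## Other material

The benefit of purging is established for Scots pine, and shouldn't be assumed for other species or for fresh membranes. Norway spruce also shows the uptake, but its thylakoids can stick to the electrode membrane and defeat the assay. If that happens, or you need to separate production from consumption, membrane-inlet mass spectrometry with 10% H₂¹⁸O is a workable option. Mass 34 tracks production, most cleanly early in illumination, while mass 32 reflects both production and consumption.

With other conifer or cold-stressed thylakoids, run paired air and purged aliquots for each treatment by default, including the control and the most stressed preparation. Use acceptors in both, with a few repeats. Air traces that are lower, turn downward or go negative indicate that oxygen is interfering.

Air-saturated buffer is adequate for spinach thylakoids, and it is the right choice when you are studying uptake itself or net exchange at ambient oxygen. For PSII comparisons, keep using air if the paired traces match. If they differ for any treatment, or you are comparing pine across seasons, purge every sample.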